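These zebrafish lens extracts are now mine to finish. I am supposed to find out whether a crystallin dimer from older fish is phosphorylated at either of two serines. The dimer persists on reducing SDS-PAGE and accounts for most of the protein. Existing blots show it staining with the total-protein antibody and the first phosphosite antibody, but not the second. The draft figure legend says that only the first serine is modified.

Epitopes in an SDS-resistant dimer can be hidden selectively, so one antibody may bind on a blot while another cannot. Seeing the first phosphosite therefore tells me nothing about access to the second. Before accepting that legend, I must turn the dimer into monomers.

I will divide one immunoprecipitate evenly, keeping a routinely prepared reference. The remaining portions will sit in 2× SDS loading buffer, containing 4% SDS and 200 mM DTT, for 5, 15, 30 or 60 minutes at 95°C. Those times are guesses, and aggregation would send me to longer incubations at lower temperatures. The total-crystallin blot will identify the gentlest condition where dimer almost vanishes and monomer rises accordingly.

That sample goes beside the reference for both phosphosite antibodies. If the second site emerges on released monomers, beyond any monomer signal in the reference, masking is likely and the legend needs changing. If it stays blank while a phosphorylated control stains, I can write "not detected." Evidence for masking is limited, so these lanes must decide it for crystallin.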